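Selective agar is meant to let an analyst count Pseudomonas aeruginosa among the other bacteria in wastewater. On one such medium, the instructions specify blue-green colonies. Most true colonies have a brown tinge, however, so an obedient analyst misses them and collects isolates that all look as advertised.

Membership of a membrane protein complex is often judged by requiring that each of two proteins, when captured, bring down the other. Genuine partners frequently work one way only, perhaps because subunits detach during capture. In each case the survivors seem to vindicate the criterion, because it has removed the exceptions.

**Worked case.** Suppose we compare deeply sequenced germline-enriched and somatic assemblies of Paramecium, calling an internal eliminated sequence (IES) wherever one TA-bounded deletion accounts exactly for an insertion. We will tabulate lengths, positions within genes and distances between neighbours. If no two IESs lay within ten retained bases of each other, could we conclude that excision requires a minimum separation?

The proposed law would be drawn entirely from cases that passed a rigid test. Such a sample says nothing about forms that the test cannot admit. As colour selects the colonies and reciprocity the partners, the one-deletion rule selects IESs that have an alignment gap to themselves.

An aligner cannot anchor on a spacer of a few bases, so it reports two close IESs as a single insertion. Removing this in one cut destroys the spacer, the junction fails to match, and both elements disappear. The method would thus manufacture the apparent minimum separation.

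Before interpreting distances, test the rejects as tandem pairs, together with sites revealed only by excess read-alignment ends. Search each germline segment for the TA, spacer and TA seen at its somatic junction, allowing spacers from one base up to the shortest that the aligner reliably resolves. Accept a split when both parts are TA-bounded, both reach about 26 bp, and their joint removal reproduces the somatic sequence. The procedure has not been benchmarked, so verify splits with spanning reads and sequence a sample amplified from an independent DNA preparation.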